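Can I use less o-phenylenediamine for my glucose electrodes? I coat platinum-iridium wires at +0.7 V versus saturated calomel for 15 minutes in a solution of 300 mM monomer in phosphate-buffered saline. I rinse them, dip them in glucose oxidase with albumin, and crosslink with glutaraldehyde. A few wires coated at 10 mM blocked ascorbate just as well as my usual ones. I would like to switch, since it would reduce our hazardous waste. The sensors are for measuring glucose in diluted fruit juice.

Yes, switching is reasonable, and your ascorbate test is the right way to judge that layer.

Dilution becomes risky when glucose oxidase is dissolved in the polymerization bath and has to be caught by the growing film. In that procedure, weak monomer can cost most of the glucose response while leaving the barrier intact, although labs differ on this and anyone using it should check. You apply the enzyme after the film has formed. Your loading comes from the dipping and crosslinking, so there is no entrapment step for dilution to spoil. The polymer only has to exclude interferents and admit hydrogen peroxide, and it seals itself at a few millimolar monomer.

Go ahead with the ordinary checks for a recipe change.

1. Record the current for 1 mM ascorbate on several clean, bare wires.
2. Coat them in fresh 10 mM monomer at your usual potential and time, and coat a few at 300 mM for comparison.
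3. Measure ascorbate again and divide the coated current by the bare current. A good film passes roughly 0.1–0.3%. Include lower concentrations, because the response does not scale linearly.
4. Measure the hydrogen peroxide slope to confirm that the enzyme's product will reach the metal.
5. Apply and crosslink the enzyme exactly as you do now, keeping the number of dips and the drying time the same for both sets.
6. Calibrate with glucose and fit the current density to J = Jmax/(1 + KM/[glucose]). Use Jmax/KM as the approximate sensitivity, and dilute your juice into the linear range.
7. On the finished sensors, divide the ascorbate current by the glucose current at the levels expected in your diluted juice. This also catches any damage to the barrier during crosslinking.

If the two sets agree within your normal wire-to-wire scatter, adopt 10 mM and enjoy the smaller waste bottle.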